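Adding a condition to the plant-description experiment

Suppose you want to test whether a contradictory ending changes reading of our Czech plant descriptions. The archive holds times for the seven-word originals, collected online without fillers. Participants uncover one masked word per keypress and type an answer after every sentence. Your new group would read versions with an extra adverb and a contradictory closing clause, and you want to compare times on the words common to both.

The contradictory sentences are also longer than the archived ones. In our online Czech typed-answer task, groups given lengthened sentences spend roughly 25% less time on unchanged words, so an archive comparison would attribute that gap to contradiction.

1. Pilot the originals against long versions with neutral endings, assigning readers randomly over the same days. This isolates length, since cohort or setup could also contribute to the gap.
2. Keep trial counts and question types identical, with no fillers, so the task stays comparable.
3. Score shared words, except those ending either version or directly following an insertion, because their context differs.
4. Leave individual baseline speeds unsubtracted, or the group difference will vanish.
5. Fit log(reading time) ~ length * trial + (1 | participant) + (1 | item), with supported random slopes, standardized trial, and short and long coded −0.5 and +0.5. The length coefficient b then gives the percentage change as 100 × (exp(b) − 1).
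6. Retain short controls only if the confidence interval excludes a meaningful gap, since small pilots easily miss one. Otherwise, first try matching total length. In both cases, collect controls alongside the new condition.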